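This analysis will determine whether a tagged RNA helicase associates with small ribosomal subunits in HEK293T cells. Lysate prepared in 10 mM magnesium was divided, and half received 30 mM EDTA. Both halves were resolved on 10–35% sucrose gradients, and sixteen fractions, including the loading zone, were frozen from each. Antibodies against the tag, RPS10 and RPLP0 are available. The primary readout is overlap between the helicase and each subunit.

Subunit positions will be defined by 18S and 28S rRNA, measured separately in each gradient. Protein markers could misplace them, because this EDTA dose appears to remove essentially all RPS10 from small subunits and some RPLP0 from large ones. We therefore expect RPS10 at the top, away from 18S rRNA. Since the supporting evidence is limited, we will verify this by blotting all sixteen fractions beside input. Helicase overlap will be scored against the rRNA peaks. Helicase accompanying RPS10 at the top will neither demonstrate subunit binding nor exclude binding before treatment.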